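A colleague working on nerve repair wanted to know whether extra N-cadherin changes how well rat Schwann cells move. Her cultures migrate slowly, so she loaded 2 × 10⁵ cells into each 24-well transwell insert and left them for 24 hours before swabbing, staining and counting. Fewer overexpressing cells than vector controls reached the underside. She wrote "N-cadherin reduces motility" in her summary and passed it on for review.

Counts like these arise from two events: a cell leaves its neighbors, then crosses a pore. Her seeding covers the membrane, so stickier cells may hold each other on top and look slower even if they are individually faster. She should repeat with about 2 × 10⁴ cells per insert, running the dense condition alongside. She should fix both at the earliest countable time, while both sparse cultures remain mostly single cells, and add inserts if counts are low. If the overexpresser-to-control ratio shifts with density, she should report both and judge individual motility from the sparse one.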